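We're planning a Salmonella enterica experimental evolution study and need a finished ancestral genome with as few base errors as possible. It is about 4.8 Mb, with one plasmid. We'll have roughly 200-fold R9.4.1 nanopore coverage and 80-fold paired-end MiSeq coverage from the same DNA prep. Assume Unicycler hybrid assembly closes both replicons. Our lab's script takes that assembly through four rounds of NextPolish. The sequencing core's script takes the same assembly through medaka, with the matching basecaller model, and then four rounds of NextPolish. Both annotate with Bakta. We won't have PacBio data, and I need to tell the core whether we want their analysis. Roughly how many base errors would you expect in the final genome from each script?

Start with where your bases come from. Unicycler builds contigs from the MiSeq reads, then uses nanopore reads mainly to find a path through the repeats. At 80-fold coverage, the unique sequence should be almost perfect before polishing.

That makes medaka look unnecessary, since it was designed for rough nanopore drafts. But the belief that Illumina-built sequence is already accurate holds only where short reads can be placed uniquely. Salmonella has seven ribosomal RNA operons, each around five kilobases, along with other repeats. Unicycler can collapse slightly different copies and paste the same consensus into several locations, even while closing the chromosome correctly.

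Can four rounds of NextPolish repair that? Assuming it uses the MiSeq reads, mostly not. A read carrying one copy's true variant either aligns elsewhere or is outvoted by reads from the other copies. Further rounds face the same ambiguity, so I would expect a few dozen errors to survive, clustered in repeats.

Medaka uses reads long enough to anchor in the unique flanks, so each copy gets its own evidence. With 200-fold coverage and the matching model, it should correct most of those mistakes.

The price is that R9.4.1 reads make systematic errors at homopolymers and methylated sites, and medaka may introduce hundreds of them. However, roughly 98 percent of the genome is unique sequence, where the subsequent NextPolish rounds should reverse nearly all that damage. Only a handful should persist in repeats or long homopolymers. Real differences between the read sets are unlikely to matter, because they share a DNA prep, and Bakta changes no bases.

My forecast is roughly 30 errors from your script and roughly five to ten from the core's, so tell the core you want their analysis. I am fairly confident of the ranking, though either count could be off severalfold. Before adopting their assembly as your ancestor, compare it with yours and inspect the uniquely anchored reads wherever the two disagree.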